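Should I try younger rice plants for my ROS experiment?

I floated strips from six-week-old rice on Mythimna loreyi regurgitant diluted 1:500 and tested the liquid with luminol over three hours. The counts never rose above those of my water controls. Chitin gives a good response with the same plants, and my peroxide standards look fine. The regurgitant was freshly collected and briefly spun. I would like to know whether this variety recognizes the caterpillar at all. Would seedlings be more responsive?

**Best answer:** Raw regurgitant from this species dims the luminol reaction, and 1:500 is enough to erase a real leaf burst from your readings. Your chitin control cannot reveal that, because it contains no regurgitant.

Keep your plants and dialyze the secretion. Put the unheated supernatant behind a 3.5 kDa membrane and try a night in plenty of cold water, changed several times. Save what stays inside, which retains elicitor activity. Boiling is unlikely to help, and diluting further also reduces your stimulus.

Dose rested strips at 1:100, scaling up the addition by however much the sample swelled. Read before dosing and around one, three and five hours later, alongside water controls. Convert to H2O2 with standards and subtract the initial values.

To check the cleanup, add 2 µM H2O2 to water and to each working-strength preparation without leaves. After five minutes, the gain over unspiked tubes should be similar for water and dialyzed material. If it lags badly, dialyze longer.

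Small elicitors can escape too, so your answer will apply to the larger components.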